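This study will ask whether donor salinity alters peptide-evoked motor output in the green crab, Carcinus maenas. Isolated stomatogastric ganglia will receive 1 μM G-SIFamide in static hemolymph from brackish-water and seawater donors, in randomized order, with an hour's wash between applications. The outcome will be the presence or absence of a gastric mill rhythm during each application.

The primary analysis will compare first applications between ganglia. In Cancer borealis, one such exposure largely abolishes later gastric mill responses to the peptide while sparing pyloric acceleration, so pyloric activity will not count as evidence of recovery.

Because this is unestablished in green crabs, a pilot will repeat the strongest treatment after the planned wash, alongside time-matched ganglia challenged after control solution only. A decline confined to pretreated ganglia will indicate carryover. Second applications will enter a paired analysis only if the gastric mill response repeats; otherwise, they will be excluded.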